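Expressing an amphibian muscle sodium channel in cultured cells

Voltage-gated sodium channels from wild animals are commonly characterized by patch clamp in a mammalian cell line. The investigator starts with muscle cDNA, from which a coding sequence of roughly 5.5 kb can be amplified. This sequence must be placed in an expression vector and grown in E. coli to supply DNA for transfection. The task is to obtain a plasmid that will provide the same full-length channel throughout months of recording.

Most people would first clone the native gene and, if it came back with deletions, order a version optimized for human cells. That purchase may not solve the problem. Poison frog NaV1.4 genes can rearrange in E. coli in both forms. Optimizers aim for expression, so they may retain or create repeats and cryptic bacterial promoters, and cells carrying deletions may outgrow the rest.

The remedy for these frog genes is resynthesis with DNA that differs as much as possible from the original while encoding the same protein. Budget for it from the start, and proceed as follows if your gene proves unstable.

1. Sequence PCR products from cDNA directly, so that bacteria cannot corrupt your reference.
2. For each amino acid, choose the synonymous codon that differs most from the native one. Break ties by moving away from any failed version.
3. Remove new repeats, promoter-like motifs, extreme GC content and runs of rare codons.
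4. Calculate identity as matching bases divided by coding length. Prefer the lowest practical value, and confirm that the translation is unchanged.
5. Order the gene with the supplier's automatic optimization turned off, or your design may be overwritten.
6. Digest and fully sequence every transfection preparation, and confirm that the plasmid survives regrowth intact.
7. Compare currents with those of mock-transfected cells. A stable gene may express weakly, so small currents alone do not prove rearrangement.

If you already own an optimized gene, screen extra colonies at 30 °C in a strain for unstable DNA while preparing the redesign. Move to resynthesis if independent clones keep rearranging.

The evidence is qualitative and limited to closely related frog genes in one vector. Neither the mechanism nor a safe identity threshold is established, so rely on your own regrowth check. Many sodium channel genes need no recoding, and the method is unsuitable for studying native codon usage or RNA regulation.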